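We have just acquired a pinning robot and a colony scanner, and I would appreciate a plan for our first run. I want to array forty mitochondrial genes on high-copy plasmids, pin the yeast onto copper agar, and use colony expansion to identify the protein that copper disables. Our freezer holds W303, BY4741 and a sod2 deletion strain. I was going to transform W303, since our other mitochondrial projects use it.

Build the array in BY4741. Its defect in the respiratory regulator Hap1 can make protection visible: extra ferredoxin helps it tolerate copper, but that benefit is lost in W303 or when HAP1 is restored. Healthy mitochondria may have enough reserve to make added protein redundant, and a scanner cannot detect an advantage that the cells never gain.

Leave the sod2 strain frozen. In that background, extra ferredoxin increases sensitivity, probably by releasing iron from labile clusters. Losing methionine sulfoxide reductases also removes the benefit.

1. Pilot ferredoxin and empty vector in BY4741 and W303. The host effect has thin support, limited to one protein and one metal, so check it on agar.
2. Use yeast nitrogen base with 2% glucose and the required supplements at 30°C. Omit doxycycline if your vector is Tet-off.
3. Titrate copper nitrate for each host until control colonies expand slowly but steadily. Liquid doses may not transfer to plates.
4. Pin the full array with and without copper in three independent runs. Scatter vector controls across each plate and fill the border with unscored colonies.
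5. Scan repeatedly. Estimate growth rate from the early slope of ln(colony size) against time, and subtract the rate of nearby controls. Look for gains specific to copper, and divide them by fold overexpression from qRT-PCR.
6. Retest hits with HAP1 restored. Record any loss of protection as background dependence, and keep the candidate.
7. Test weakened alleles of hits and important negatives at a dose that barely affects the wild type. This can expose a target even in W303.
8. For iron-sulfur hits, preload cells with iron-55, wash, and incubate with or without copper. Count label per amount of immunoprecipitated protein to distinguish damaged targets from helpful neighbors.
9. Confirm that overexpression restores a downstream function, such as Rli1-dependent export of ribosomal subunits.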